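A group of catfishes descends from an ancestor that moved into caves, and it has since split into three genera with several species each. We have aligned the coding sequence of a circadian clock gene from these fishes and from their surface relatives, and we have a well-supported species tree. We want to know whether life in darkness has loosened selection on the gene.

Substitutions accumulate on each branch under the selection acting there. Weaker selection moves ω, or dN/dS, toward 1, and stronger selection moves it away. RELAX describes this as ω(test) = ω(reference)^K, so K < 1 means relaxation and K > 1 means intensification.

Once the genera separated, each could acquire its own K, even in equally dark caves. Labelling them all as test forces a single value, which is pulled toward whichever genus supplies the strongest signal. That value can be significantly above 1 while another genus is relaxed. The p-value cannot reveal this, because both models being compared assume a shared K.

It follows that each genus needs its own estimate. Treat the combined fit as provisional, then test each genus, including its internal branches, against the same explicitly labelled surface reference. Leave the other cave genera unlabelled and correct for multiple tests.

If the directions agree, the combined K is a fair summary. If they conflict, report the genera individually. Fewer branches carry fewer substitutions, so a nonsignificant genus remains undecided.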